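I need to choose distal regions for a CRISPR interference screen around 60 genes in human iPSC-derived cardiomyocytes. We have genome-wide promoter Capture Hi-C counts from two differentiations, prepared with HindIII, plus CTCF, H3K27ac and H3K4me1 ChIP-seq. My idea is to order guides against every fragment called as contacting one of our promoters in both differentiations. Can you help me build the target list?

Let calls from the two differentiations support each other when they lie close together, typically within 20 kb for the same promoter. Sparse libraries often assign one loop to different fragments, so demanding identical fragments would discard many good targets. ChiCMaxima usually agrees exactly on under 10% of calls. GOTHiC approaches 50%, yet its calls can be less often in active chromatin.

1. Exclude the sparse trans contacts and the artificially enriched bait-to-bait contacts.
2. In each differentiation, fit loess (span 0.05) to counts within 1.5 Mb of each bait. Find maxima using sliding windows of 20 covered fragments, then 50. This setting affects calling most, with wider windows giving fewer, firmer calls that favor short range.
3. Accept maxima whose smoothed values exceed the bait's geometric mean, exp(mean(ln count)), across covered fragments in the corresponding 30 kb distance bin.
4. Plot each call's distance to its nearest same-bait counterpart in the other differentiation, and adjust the 20 kb starting tolerance accordingly.
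5. Shortlist calls supported in both. Record exact and tolerant agreement, with the number of calls each percentage refers to.
6. Consult CHiCAGO at your 60 genes too, as the callers can recover different plausible loops. Compare reproducibility under the same matching rules, but take its final list from a joint run.

Success varies across labs, so test the shortlist before ordering. Superimpose quantile-normalized, smoothed profiles to see whether rejected calls lie on common peaks. For each ChIP-seq target, calculate the proportion of called other ends overlapping a peak, divided by the proportion for all mappable non-bait fragments. Compare this enrichment with and without tolerance, treating it as indirect evidence.

Finally, a 20 kb match cannot tell you which enhancer is involved. Design guides against the candidate H3K27ac and H3K4me1 elements across each region, and let the screen distinguish them. Local maxima supply no strength or significance score for ranking, and their unknown sensitivity means an uncalled region may still make contact.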